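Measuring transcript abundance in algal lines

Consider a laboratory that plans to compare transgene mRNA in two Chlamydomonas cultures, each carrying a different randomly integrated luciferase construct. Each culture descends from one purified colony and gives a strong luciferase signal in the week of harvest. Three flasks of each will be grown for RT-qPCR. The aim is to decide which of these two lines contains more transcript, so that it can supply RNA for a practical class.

Lines like these arise when introduced DNA enters the nuclear genome and a resistant cell grows into a colony. Resistance does not ensure expression of the transgene, and the proportion of colonies that express differs considerably among laboratories. When unscreened colonies are combined and most are non-expressers, RT-qPCR can fail to distinguish constructs that differ clearly in luciferase activity.

Here, however, each sample is a single clone known to be expressing, and the question concerns only those two clones. Ordinary relative quantification is appropriate.

Harvest the flasks at the same growth stage, taking about 3 × 10^7 cells from each, and prepare DNase-treated RNA. Amplify the transgene and the reference gene GBLP with the customary parental and no-reverse-transcriptase controls. For every flask, calculate ΔCq = Cq(transgene) − Cq(GBLP). Subtract the first line's mean ΔCq from the second line's to obtain ΔΔCq. The second line then contains 2^(−ΔΔCq) times as much transcript as the first.

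State the ratio for these two lines along with the variation among flasks, and use the higher line for the class.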